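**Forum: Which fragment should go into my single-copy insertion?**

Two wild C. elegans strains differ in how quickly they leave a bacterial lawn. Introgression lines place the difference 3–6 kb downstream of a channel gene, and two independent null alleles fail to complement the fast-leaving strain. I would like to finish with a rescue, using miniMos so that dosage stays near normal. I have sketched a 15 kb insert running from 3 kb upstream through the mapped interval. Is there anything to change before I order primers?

**Best answer**

An interval like yours arises because the parents differ there. Enhancers that both strains share never show up in the cross, however essential they are, and they may lie tens of kilobases away on either side. Your insert could therefore contain the causal site and still fail.

Find a working span with arrays before building an insertion. Choose overlapping fosmids reaching roughly 25–40 kb beyond each end of the gene, including the upstream end. If the interval lies in a neighboring gene, include that gene whole. Co-inject the clones at about 10 ng/µL each with a fluorescent marker, so that they can recombine into a span longer than one fosmid holds.

Alongside, inject each fosmid alone, your compact design and the marker alone. Assay at least three lines per mix, at least three times each.

If only the combination works, check that disrupting the channel gene abolishes rescue, then trim each end to see whether an insertable fragment suffices. Those flank sizes come from a single locus, so yours may need less.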